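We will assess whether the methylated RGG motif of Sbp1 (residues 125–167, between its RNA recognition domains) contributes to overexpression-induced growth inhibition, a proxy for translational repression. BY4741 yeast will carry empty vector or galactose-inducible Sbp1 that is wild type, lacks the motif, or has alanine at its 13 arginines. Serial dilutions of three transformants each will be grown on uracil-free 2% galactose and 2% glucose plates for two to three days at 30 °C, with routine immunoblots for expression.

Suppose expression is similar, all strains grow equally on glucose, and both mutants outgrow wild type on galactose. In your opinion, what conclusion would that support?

The comparison depends on the mutants relieving inhibition through loss of the motif's function. One alternative is that deleting 43 residues or replacing 13 arginines misfolds Sbp1. To explain the result, both changes would have to disable the neighboring RNA recognition domains while leaving protein abundance intact. RGG regions, however, are generally disordered, and such domains usually fold independently. Deletion shortens the spacing between them, but the alanine mutant preserves that spacing and gives the same result. Together with similar expression, this makes gross structural damage unlikely.

Galactose also does more than induce the construct, since it changes metabolism and slows growth, while uracil selection imposes plasmid maintenance. Those effects are shared by all strains, including the empty vector. Equal growth on glucose argues against unequal spotting or generally unfit transformants, and the immunoblots argue against escape through reduced expression.

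The alanine substitutions have a more relevant second effect. Besides removing methylation sites, they remove positive charge and the side chains that contact RNA and partner proteins. That alone could account for the relief, so neither mutant isolates the role of the methyl groups. The stated question, however, is whether the motif contributes, and either mechanism would answer it affirmatively.

The result would therefore support the conclusion that the RGG motif, and its arginines in particular, contributes to growth inhibition by overexpressed Sbp1, consistent with a role in translational repression as judged by this proxy. Growth matching the empty vector would indicate that the motif is required for essentially all detectable inhibition, whereas intermediate growth would indicate that the rest of the protein retains some activity. Whether methylation itself matters remains a separate question.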